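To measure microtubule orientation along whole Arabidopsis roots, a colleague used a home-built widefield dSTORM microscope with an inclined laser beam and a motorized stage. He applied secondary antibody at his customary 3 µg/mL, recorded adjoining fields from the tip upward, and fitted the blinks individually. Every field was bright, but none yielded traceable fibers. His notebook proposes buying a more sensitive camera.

He should dilute the secondary before buying anything. An inclined beam still excites dye beyond the focal plane, and a better camera would record the same haze and overlapping emitters. With primary held at about 1 µg/mL, he should restain around 0.04-0.1 µg/mL secondary, bracketing with 0.02 and 0.4. The aim is the finest localization precision obtainable before fibers develop gaps. Such low doses have worked unevenly across labs, so he needs to compare those reconstructions on his own instrument before scanning entire roots.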